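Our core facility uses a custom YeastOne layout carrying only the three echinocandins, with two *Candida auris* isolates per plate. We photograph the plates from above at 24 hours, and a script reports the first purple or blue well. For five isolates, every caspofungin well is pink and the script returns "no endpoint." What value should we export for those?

Read those rows from underneath with a magnifying mirror, and export the lowest concentration showing about 50% less growth than the drug-free control, whatever its color. Use an off-scale value only if none does. Wild-type *C. auris* can turn the dye pink while inhibited by caspofungin, so your camera cannot distinguish it from a mutant by hue.

Keep color endpoints for micafungin and anidulafungin, and suspect an *FKS1* mutation if either exceeds 0.25 mg/L. Evidence is limited to conventional visual reading, so verify this on your layout with sequenced isolates.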